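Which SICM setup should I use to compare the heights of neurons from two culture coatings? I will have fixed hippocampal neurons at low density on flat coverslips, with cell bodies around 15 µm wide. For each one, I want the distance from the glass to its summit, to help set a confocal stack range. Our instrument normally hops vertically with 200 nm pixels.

Your normal setup is right for this. A slanted pipette is needed when the target is something like a bare, upright silicon nanoneedle, which a vertical scan can miss entirely, or the steep side of a soma. Your measurement is from glass to summit, and a 15 µm soma has a wide upper surface that is readily detected from above. Missing side detail leaves that height unchanged. Scan vertically with hops that clear the tallest cells, level each image on exposed glass, and use the summit heights to set your stack range.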